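Four hours after cutting, brain slices from old rats weaken their synapses under slow stimulation much less than younger slices do. Two hours later, the gap has nearly closed. The ability develops more slowly in aged tissue, possibly through changes in resting calcium.

On agar, sulfonamide-resistant E. coli can need a week to form colonies near the drug, although two days suffices with most antibiotics. In both fields, a deadline suited to quick responders makes stragglers look incapable.

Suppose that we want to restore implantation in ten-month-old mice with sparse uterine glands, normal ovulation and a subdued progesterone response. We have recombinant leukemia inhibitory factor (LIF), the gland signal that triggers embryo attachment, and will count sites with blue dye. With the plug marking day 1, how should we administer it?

Copying the natural day 4 pulse would impose a healthy schedule on sluggish tissue, risking a false verdict of irreversible failure. As with the slices, it is the stimulus that may need postponing, because LIF requires a progesterone-primed uterus.

In one mutant line, a weak progesterone response delays receptivity, so LIF fails on day 4 but works on day 5. In older mice this is only a suspicion. Compare Ihh, Hdc and Fst expression on days 4 and 5 with young day 4 controls, and inject when they match best, including a vehicle group. If the subsequent remodeling, called decidualization, is weak, suspend implantation by ovariectomy and daily progesterone until day 9, then give estradiol and LIF to test whether longer priming helps.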